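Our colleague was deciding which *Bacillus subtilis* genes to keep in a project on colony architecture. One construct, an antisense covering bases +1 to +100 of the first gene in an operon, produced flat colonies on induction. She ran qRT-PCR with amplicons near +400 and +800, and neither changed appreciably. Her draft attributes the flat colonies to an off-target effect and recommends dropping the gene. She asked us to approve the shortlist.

The gene should stay under consideration, because neither assay examined the place where the antisense acts. RNA can be lost at the binding site while everything downstream remains abundant. Both amplicons could be reading the same surviving fragment, so their agreement does not show that silencing failed.

She should retest with a forward primer at +10 to +30 and a reverse primer at +160 to +200. Spanning the boundary demands continuous RNA through most of the target, and it avoids the antisense and plasmid signal that an internal pair would collect. Her existing cDNA will do if it was randomly primed from DNase-treated RNA. She should also assay each later operon gene, comparing induced with uninduced cultures separately for every amplicon.

A fall confined to the boundary assay would indicate local knockdown and remove her reason for discarding the gene. If later genes fall too, they might contribute to the flat colonies. If nothing falls although the antisense is induced, she needs a protein or activity measurement, since translation could still be blocked.

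The positional effect rests on limited, conflicting evidence, so this comparison must establish whether it applies to her strain.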